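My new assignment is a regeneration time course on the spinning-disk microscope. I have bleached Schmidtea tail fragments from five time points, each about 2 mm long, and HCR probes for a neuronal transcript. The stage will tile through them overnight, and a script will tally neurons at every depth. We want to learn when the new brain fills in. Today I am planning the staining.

A rushed tally could mistake dim interior neurons for neurons not yet made. Proteinase K would improve access while leaving them faint. I will instead soak these bleached fragments in DEEP-Clear S1 (30 minutes, 37°C) before hybridization, which boosts brightness and deep labeling and makes digestion redundant. Washing off probes at room temperature rather than 37°C should roughly triple my signal, though lower stringency calls for biological and no-probe negatives. ProLong Glass will prevent overnight drift, whereas Scale S4 would destroy the signal. I will still hand-count some deep planes.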